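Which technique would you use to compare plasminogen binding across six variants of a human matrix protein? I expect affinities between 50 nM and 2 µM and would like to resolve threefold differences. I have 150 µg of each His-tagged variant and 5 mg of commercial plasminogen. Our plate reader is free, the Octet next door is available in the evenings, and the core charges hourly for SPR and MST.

I'd use the Octet, with the variants on the sensors and plasminogen in solution. It covers your affinity range, needs only a few micrograms of each variant per run, and lets you repeat measurements without hourly fees. Threefold differences should be comfortably resolved with three independent runs.

Load each variant at about 5 µg/mL onto anti-His sensors, aiming for matched, modest levels of around 0.5 nm. Start in HEPES-buffered saline with 0.1% BSA and 0.02% Tween 20. Use seven threefold plasminogen dilutions from 10 µM to about 14 nM, plus a buffer blank, allowing five minutes each for association and dissociation. Extend association if the curves haven't leveled off, and compare steady-state KD values, since plasminogen's multiple kringles often complicate kinetics. Include the same reference variant every evening.

Plasminogen at 10 µM is about 0.9 mg/mL, so one series at 200 µL per well takes roughly 0.3 mg. Eighteen fresh series would exhaust your stock, so run all six variants through the same wells, changing their order between repeats and finishing within about three hours to limit evaporation.

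Spend the first evening on one variant, checking unloaded sensors for background at every concentration. Add a control with 10 to 50 mM 6-aminohexanoic acid to test whether binding depends on lysine-binding sites. Use a single lot of Glu-plasminogen, because the Lys form often binds more tightly, and include aprotinin to keep trace plasmin from clipping your variants and creating new binding sites. Also check the tag position, as a C-terminal tag would mask a native C-terminal lysine needed for binding.

If the variants drift off the sensors, biotinylate them lightly and use streptavidin sensors. If background or weak signal persists, pay for SPR, which is also the best way to confirm a close pair. MST is useful if immobilization disrupts binding. I'd keep ELISA for rough ranking only, because washing loses weak complexes.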